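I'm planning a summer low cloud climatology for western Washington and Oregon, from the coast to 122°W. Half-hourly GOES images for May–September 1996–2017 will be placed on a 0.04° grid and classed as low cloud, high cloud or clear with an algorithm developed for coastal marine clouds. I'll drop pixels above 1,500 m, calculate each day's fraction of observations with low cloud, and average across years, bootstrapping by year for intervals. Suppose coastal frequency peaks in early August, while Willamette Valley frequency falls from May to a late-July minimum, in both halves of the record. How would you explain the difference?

A marine algorithm can misjudge land backgrounds, and a persistent bias would recur in both halves of the record. To create this contrast, though, it would have to invent valley cloud in May or increasingly miss it by July. Drying summer ground is brighter, which would tend to add false cloud, and the valley's change from cloudy springs to sunny midsummers is large and familiar from the surface. Classification errors could shift the percentages, but are very unlikely to produce that decline.

The timing follows the regional circulation. In May, passing troughs and deep, moist onshore flow spread low cloud across both areas. By midsummer, the storm track has retreated and the North Pacific High brings subsidence and northerly winds that drive cold upwelling. A strong, low inversion then traps stratus along the shore, while the Coast Range blocks most of that shallow layer and inland heating quickly clears what gets through.

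The same summer high therefore sustains coastal stratus into early August while clearing the sheltered Willamette Valley.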